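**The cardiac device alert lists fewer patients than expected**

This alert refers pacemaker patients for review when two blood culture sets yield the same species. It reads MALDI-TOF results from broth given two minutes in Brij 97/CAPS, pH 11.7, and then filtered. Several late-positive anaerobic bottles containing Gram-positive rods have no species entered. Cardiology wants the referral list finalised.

Identify colonies from anaerobic subculture of untreated broth, then rerun the alert. These rods could be *Cutibacterium acnes*, which reportedly lyses in this buffer despite its thick wall and is lost during filtration. *Neisseria meningitidis* often fails too. Stronger extraction cannot replace missing cells.

Not every laboratory sees this, so verify each alert species, whatever its wall type, in seeded blood-containing bottles with an *Escherichia coli* control. Where colonies and the control identify but processed broth repeatedly fails, make the alert use that species' colony results.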